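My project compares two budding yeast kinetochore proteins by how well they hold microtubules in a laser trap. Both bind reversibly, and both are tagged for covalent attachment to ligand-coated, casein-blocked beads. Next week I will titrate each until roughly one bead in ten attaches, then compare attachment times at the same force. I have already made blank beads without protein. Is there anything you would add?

Add a ligand-free bead preparation for each full fusion protein, and demand at least two loaded attachments before any bead counts as active or contributes times. Protein can stick to casein despite your covalent scheme, and probably peels away under force, giving one attachment only. That pads your one in ten and may make either protein look weaker. Blanks would miss it.

Treat the new controls identically, since the effect's size for your proteins is unknown. If they attach repeatedly, wash more stringently or raise the threshold. Report once-only beads separately, leaving them in the denominator.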